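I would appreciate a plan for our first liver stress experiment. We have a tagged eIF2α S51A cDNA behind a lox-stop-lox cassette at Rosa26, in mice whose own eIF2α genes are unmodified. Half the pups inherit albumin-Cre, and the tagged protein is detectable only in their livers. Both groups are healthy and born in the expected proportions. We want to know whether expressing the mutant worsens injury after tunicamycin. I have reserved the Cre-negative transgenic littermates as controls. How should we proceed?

An animal can have enough wild-type eIF2α to develop normally and still have too little to survive acute ER stress. This matters when both native alleles are mutant and a transgene supplies all the wild-type protein. Such Cre-negative mice may be partial loss-of-function animals, however abundant the transgene mRNA, and littermates with a native wild-type allele are needed as controls.

Your mice have unmodified eIF2α genes, and without Cre they make no detectable mutant protein. Nothing in them is being rescued. The littermates you reserved are the right controls, so follow the ordinary design.

1. Assign Cre-positive and Cre-negative mice at random to tunicamycin or vehicle, balancing age, sex, and litter. Choose the primary injury measure and group sizes beforehand.

2. Confirm expression of the tagged protein in the Cre-positive livers you collect. These cells keep their native eIF2α, so the mutant may only partly blunt signaling.

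3. Run a small dose pilot covering the intended duration. Monitor the animals frequently and apply your approved humane endpoints.

4. Set an early collection for signaling and a later one for injury, both before the more sensitive group becomes ill. Use the same times for both genotypes.

5. Measure eIF2α phosphorylation and CHOP induction in the early samples. Measure serum ALT and AST, TUNEL staining, and cleaved caspase-3 in the later ones, with the scorer blind to group.

6. Test the interaction between genotype and treatment, counting each mouse as one replicate. If your Cre line has not been characterized under this challenge, include mice with Cre alone, as you would for any conditional experiment.

If tunicamycin raises injury more in the mutant-expressing mice than in their Cre-negative littermates, and Cre alone does not explain it, you can conclude that S51A expression sensitizes the liver.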